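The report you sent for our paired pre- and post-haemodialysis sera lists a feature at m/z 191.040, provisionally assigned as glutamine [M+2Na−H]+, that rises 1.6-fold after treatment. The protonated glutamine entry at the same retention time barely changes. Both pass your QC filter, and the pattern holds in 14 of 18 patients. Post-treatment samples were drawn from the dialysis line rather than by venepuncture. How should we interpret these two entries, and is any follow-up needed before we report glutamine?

Please don't report the 1.6-fold rise as an increase in glutamine. The mass fits, but both ions would come from the same compound, so their divergence most likely reflects a change in ionization. The protonated ion is the better guide, although suppression could mask a real change. Our QC filter tests repeatability and would not catch this.

There are three explanations to check, likeliest first:

1. Dialysis changed the coeluting salts and solutes, favouring the disodium form, which can happen with little change in serum sodium. See whether neighbouring amino acids show the same adduct shift and whether it tracks salt cluster signals in either direction. In HILIC, less salt may also enlarge this adduct by easing suppression, though that should lift the protonated ion too unless glutamine itself fell.
2. The line draw introduced saline, heparin or citrate lock solution. Ask about the port, discard volume and anticoagulant, and look for raised citrate or unexpectedly low albumin. Simultaneous line and venous samples from a few patients would separate this from treatment.
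3. The feature belongs to another compound. Compare its peak shape and retention with a glutamine standard containing sodium.

Before reporting, I would remeasure all 18 pairs with carbon-13 labelled glutamine added before extraction, using the ratio of protonated ions. If the label shows the same adduct shift, ionization is confirmed as the cause. If reanalysis is impossible, report glutamine provisionally as showing no clear change, exclude the adduct from the statistics and state that the sampling routes differed.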